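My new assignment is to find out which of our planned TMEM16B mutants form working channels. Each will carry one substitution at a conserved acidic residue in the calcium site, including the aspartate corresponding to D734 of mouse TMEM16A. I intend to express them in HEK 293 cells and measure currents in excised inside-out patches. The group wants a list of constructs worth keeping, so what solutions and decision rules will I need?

The usual approach would be to apply very high calcium or strontium and drop whatever stays silent, but that confuses a channel that cannot respond to those ions with one that isn't there. In mouse TMEM16A patches from HEK 293 cells at +60 mV, 10 mM calcium leaves D734R closed, and 10 mM strontium leaves D734A, D734C and D734R closed. Millimolar cadmium opens each of them robustly, although calcium is about a thousand times more potent on wildtype.

Cadmium may get by with fewer coordinating side chains, or it may work through another site. I can't assume that either would apply to TMEM16B, and cadmium blocks some channels. It is still my best starting point, provided I check it on wildtype.

First, I will prepare 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, adjusted to pH 7.2. It must be free of chelators, and I won't economize on concentration, since 100 µM is a poor stimulus even for normal TMEM16A.

Second, I will apply it to the cytoplasmic face of wildtype TMEM16B patches at +60 mV. Everything else depends on this. If calcium opens those patches and cadmium doesn't, cadmium is no positive control for this channel, and I will use surface labeling to ask whether silent mutants reach the membrane.

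Third, assuming wildtype opens, I will test each mutant in high calcium and follow every blank with cadmium on the same patch.

Fourth, I will require any cadmium current to disappear on washing and to be missing from untransfected cells. I won't treat its amplitude as maximal or use it to choose between defective binding and defective gating.

Mutants silent in both ions will stay in the freezer as open cases. Every mutant that opens in either will go on the list to keep.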